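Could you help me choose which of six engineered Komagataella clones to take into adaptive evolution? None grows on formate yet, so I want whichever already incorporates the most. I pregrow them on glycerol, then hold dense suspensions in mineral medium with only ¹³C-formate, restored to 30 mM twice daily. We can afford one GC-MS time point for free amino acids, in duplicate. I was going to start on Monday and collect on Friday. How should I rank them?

Collect on Tuesday, at about 24 hours. Formate supplies little energy, so by Friday the cells will probably be starving, with old biomass carbon displacing label from their free pools. You could end up ranking how slowly the clones lose label.

Assay formate at every feed. For each clone, subtract the residual from the concentration just after the previous feed, then divide by elapsed hours and cell density. If that rate drops sharply, harvest early.

Include unlabelled-formate controls. Quench in 60% methanol near −27 °C, filter promptly and extract in hot 75% ethanol. Correct for natural isotopes outside the metabolite's own carbons, normalise the areas, and retain fragments whose controls fall within 5% of theory.

Rank by the decrease in M+0 fraction against controls in serine and methionine, especially fragments without the carboxyl carbon, where refixed CO₂ can land. Treat differences within control error or replicate scatter as ties.

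The timing rests on limited evidence, so check your finalists at 2, 24 and 72 hours before committing to months of evolution.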